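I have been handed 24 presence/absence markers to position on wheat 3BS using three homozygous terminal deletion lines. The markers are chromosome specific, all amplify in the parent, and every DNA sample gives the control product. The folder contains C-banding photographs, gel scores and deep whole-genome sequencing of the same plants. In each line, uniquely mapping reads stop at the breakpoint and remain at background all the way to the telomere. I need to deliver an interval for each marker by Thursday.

Can I read a band as proximal? That fails when sequence missing from the visible arm survives in the genome, as in 1AL6, which retains some markers that the longer 1AL3 lacks. With cytology alone, I would first check that losses were nested across lines.

Here, though, sequencing has surveyed the whole genome of these plants. A relocated piece would still yield reads mapping to the deleted interval, and coverage there is at background. I will score normally, placing each marker between the breakpoints of the longest line lacking it and the shortest line amplifying it.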